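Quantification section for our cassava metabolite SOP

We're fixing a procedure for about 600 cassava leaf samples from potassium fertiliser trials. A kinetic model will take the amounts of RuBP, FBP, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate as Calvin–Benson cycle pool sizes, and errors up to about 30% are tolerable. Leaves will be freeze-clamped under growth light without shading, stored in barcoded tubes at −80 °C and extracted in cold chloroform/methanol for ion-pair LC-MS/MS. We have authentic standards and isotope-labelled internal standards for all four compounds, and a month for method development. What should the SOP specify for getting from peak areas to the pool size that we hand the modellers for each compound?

We have the analytical side largely covered. Freeze-clamping in the light protects pools that turn over in seconds or less. Cassava extracts may suppress ionisation, and bisphosphates may be lost during extraction, but matched labelled standards added with the extractant follow both effects. Authentic standards let us establish linearity and separation from isomers. That should give us sound amounts per leaf area.

The model, though, will treat every molecule we report as taking part in the cycle, whereas we extract the whole leaf. FBP also occurs in the cytosol, S7P also belongs to the pentose phosphate pathway, and any of these compounds could have a slowly exchanging pool in another compartment or cell type. RuBP is the least worrying, being specific to the cycle. If half our SBP were inactive, we would overstate its pool twofold with perfect recovery. Even an inactive quarter exceeds our tolerance, and potassium supply could change that share.

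We can distinguish these pools with ¹³CO₂. Active intermediates acquire label within minutes, while inactive material stays wholly unlabelled. Average enrichment would mislead us, because unlabelled carbon recycles into the cycle, but that mostly produces partly labelled molecules. The fraction carrying any label is therefore the useful measure. Cytosolic FBP also labels, so its corrected value remains an upper bound. Labelling all 600 samples is unrealistic, but a representative subset fits our month.

We should specify isotope-dilution totals, with standards added at extraction, multiplied by each compound's active fraction. We'll obtain that fraction from replicate leaves per potassium treatment, given ¹³CO₂ for twenty minutes at growth light and CO₂ and extracted unspiked, as the share of molecules labelled after natural-abundance correction. FBP goes to the modellers marked as an upper bound. Inactive pools are unproven here, but plausible enough that we shouldn't assume totals fall within 30%.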